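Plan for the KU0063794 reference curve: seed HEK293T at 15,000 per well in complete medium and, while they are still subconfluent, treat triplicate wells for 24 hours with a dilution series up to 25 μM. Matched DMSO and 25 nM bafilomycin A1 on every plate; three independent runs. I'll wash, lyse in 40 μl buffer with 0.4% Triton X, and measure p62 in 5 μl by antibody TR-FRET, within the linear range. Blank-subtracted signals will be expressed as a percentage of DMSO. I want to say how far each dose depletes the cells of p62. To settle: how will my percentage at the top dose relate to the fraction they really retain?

Let's write down what one well gives us: the amount of cell material left after washing, multiplied by its extractable p62 content. A fixed 5 μl out of 40 μl measures p62 per well, so the percentage equals cellular retention only if treated and DMSO wells finish with equal material.

We might worry about killing at 25 μM, but nothing has to die for that equality to fail. KU0063794 inhibits mTORC1 and mTORC2, so besides inducing autophagy it slows protein synthesis, growth and division. Our subconfluent controls will roughly double in 24 hours. Complete arrest would therefore give about 50% of control with no change in p62 per cell. Partial slowing is likelier, leaving roughly 60 to 80% as much material, a loss comparable to the depletion we want to measure. Matched DMSO covers the solvent and bafilomycin shows that p62 can accumulate, but neither corrects for growth.

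Then we wash, and HEK293T cells detach easily. Equal losses cancel, while preferential loss of treated cells would lower our percentage further, probably modestly with gentle handling. Triton can also leave aggregated p62 unextracted. That matters most where aggregates build up, as with bafilomycin, and is unlikely to rival the growth effect with KU0063794.

So we should expect the top-dose percentage to be lower than the fraction the cells really retain, exaggerating depletion. For illustration, a reading of 40% from wells with 70% as many cells means 57% retained per cell. We should measure total protein in each remaining lysate with a detergent-compatible assay such as BCA, and divide the blank-subtracted signal by it before comparing with DMSO. That gives depletion relative to bulk protein. For retention strictly per cell, we should use cell counts or DNA from identically washed wells, since these cells also shrink.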